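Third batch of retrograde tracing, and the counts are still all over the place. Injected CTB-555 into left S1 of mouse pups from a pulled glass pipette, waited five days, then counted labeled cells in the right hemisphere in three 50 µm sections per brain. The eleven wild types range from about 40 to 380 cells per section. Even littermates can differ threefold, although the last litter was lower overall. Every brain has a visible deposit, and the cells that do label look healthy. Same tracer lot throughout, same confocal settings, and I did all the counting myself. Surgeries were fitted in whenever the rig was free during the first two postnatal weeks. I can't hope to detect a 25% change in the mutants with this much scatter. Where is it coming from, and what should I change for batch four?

My best bet is age at injection. Callosal axons invade the opposite cortex late in the first week, then branch and are pruned through the second, so a few days changes which neurons can take up tracer. Plot counts against injection age from your records, marking litters. Check whether the low litter was an age outlier, and whether discordant littermates were injected on different days.

For batch four, I'd make these changes in order:

1. Book the rig for one age, injecting mutants and controls together, blind to genotype. P14 to P15 suits a more settled projection, with collection five days later.
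2. Standardize the deposit, the likeliest cause of differences between same-day littermates. Deliver 100 nl by nanoinjector over two minutes at fixed coordinates and depth, then wait five minutes. Measure each deposit and exclude white matter hits by a preset rule.
3. Count every fourth section through the labeled region, aligned to landmarks. S1 callosal cells cluster near the S1/S2 border, so three sections can hit or miss the peak. Try this on leftover tissue first.

Pilot six wild types before using mutants. With a coefficient of variation of 20%, detecting a 25% change at 80% power takes about 11 animals per genotype, spread across litters. If scatter stays high, use several adjacent injections to saturate the area.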